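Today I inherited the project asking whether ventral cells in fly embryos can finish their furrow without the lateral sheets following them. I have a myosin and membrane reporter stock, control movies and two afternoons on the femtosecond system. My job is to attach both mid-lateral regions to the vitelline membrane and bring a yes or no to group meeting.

A rushed answer could be "yes, they can" when my anchors had merely come off. If I aim 2–5 μm into the cells, I should expect some resistance, then detachment and fairly normal movement. I need a hold that outlasts invagination, so my target is the contact between the cell apices and the membrane. Presumably the laser fuses them, which would explain why deeper shots bond poorly.

The egg is curved, so one focal plane won't serve for a whole lengthwise row. I'll refocus as I go. I'll try 200 mW at the back aperture for 40 ms per spot, provided our rig is 1,030 nm and 50 MHz with a filled 1.1 NA water lens.

I can't trust a quick look afterwards, since the flanks hardly budge during early furrowing anyway. Nor do I have a dependable figure for how long weak bonds survive. I'll therefore record to the end and examine kymographs of both sides. Only embryos with two stationary rows can answer the question. If I see slipping, depth is the first thing I'll change.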